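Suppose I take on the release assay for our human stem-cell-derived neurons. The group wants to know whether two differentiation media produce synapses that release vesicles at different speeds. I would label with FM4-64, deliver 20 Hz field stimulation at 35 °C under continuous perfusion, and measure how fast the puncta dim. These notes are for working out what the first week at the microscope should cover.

The most important job is to run two dyes, each with and without a dye scavenger, before comparing media. Perfusion alone may leave released FM4-64 behind, making release look slow. Captisol speeds its loss from mouse hippocampal cultures at 20 Hz and room temperature, going by the look of the curves. Labs' results are mixed, however, and I can't assume it carries over to warm human neurons.

I'll load sister coverslips with FM4-64 at 15 μM or FM2-10 at 100 μM, imaging each through the appropriate filters. Half will have 1 mM Captisol flowing during both the wash and the entire destaining period. The others will have ordinary saline. I'll rotate through the four conditions at 20 Hz and 35 °C with the flow fixed, then subtract background and calculate the fraction of dye lost per unit time. FM2-10 leaves membranes much more readily, so clearance is adequate if it gains no lead over FM4-64 in Captisol.

Why would a scavenger make puncta dim faster when fresh saline is already flowing past? Most likely, some FM4-64 remains in the membrane after fusion, or is retrieved with that membrane, before it can wash away. Captisol binds dye and would help it escape in time. That explanation is unproven, and Captisol might instead increase release. This is why I need FM2-10 in plain saline too, since faster release should accelerate both dyes.

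So if both speed up, I'll check exocytosis with a pHluorin reporter before going further. If FM2-10 keeps its lead despite Captisol, I'll work on clearance and repeat the test. If the four rates are alike, I'll compare the media without scavenger. If FM4-64 catches up while FM2-10 stays where it was, Captisol becomes part of every destaining run for both media.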